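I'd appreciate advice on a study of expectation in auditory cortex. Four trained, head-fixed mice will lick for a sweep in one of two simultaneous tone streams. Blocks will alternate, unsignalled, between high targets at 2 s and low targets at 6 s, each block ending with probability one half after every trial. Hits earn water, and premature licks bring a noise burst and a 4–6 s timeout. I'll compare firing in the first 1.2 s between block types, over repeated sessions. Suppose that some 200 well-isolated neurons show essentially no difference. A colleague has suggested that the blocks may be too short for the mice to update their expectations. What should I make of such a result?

Suppose I concluded that auditory cortex carries no expectation signal, and was wrong despite clean units, good hit rates and few premature licks. I'd work back to something none of those checks establishes, which is whether the mouse could know the block type when the trial began.

If a block ends with probability one half after every trial, the next trial is equally likely to be the same or different, whatever came before. Blocks average two trials, and the sequence is exactly a series of independent coin flips. With no cue, even a perfect observer starts every trial at fifty-fifty. A mouse might still expect a repeat of the last target, but that bias would be spread equally across the two current block types and cancel in my comparison.

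Could the behaviour still look convincing? I think it easily could. The mouse can listen to the high stream until about 2 s and, if nothing happens, move to the low stream for 6 s. That earns water and avoids timeouts, while leaving it in the same state during the first 1.2 s of both trial types. This problem follows directly from the schedule, so more neurons or training would not help.

I would therefore read the null as the expected result whether or not auditory cortex encodes expectation. Your colleague is right, and the problem goes beyond slow updating, because the history contains nothing predictive to learn. I'd lower the switch probability to roughly 0.05 to 0.1, or use blocks of a few tens of trials, and analyse the first trials after each switch separately. Before recording, I'd confirm that premature lick timing follows the block and that occasional unexpected targets are detected more slowly or less often. Existing data could be sorted by the previous trial's target to look for history effects, but testing block-based expectation needs the new schedule.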